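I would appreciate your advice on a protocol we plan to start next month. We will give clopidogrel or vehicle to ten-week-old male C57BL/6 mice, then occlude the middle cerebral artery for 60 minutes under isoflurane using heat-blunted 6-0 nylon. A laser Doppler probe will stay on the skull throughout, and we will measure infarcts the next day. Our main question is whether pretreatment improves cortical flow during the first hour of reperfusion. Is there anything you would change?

I would coat your filaments with collagen. As the protocol stands, vehicle mice will regain around 85% of baseline flow, and a negative result could simply mean that clopidogrel had nothing left to improve. Coating brings control recovery down to about a third of baseline.

1. Prepare the filaments. After blunting, dip them repeatedly in 1 mg/ml Chronolog collagen suspension and allow them to air-dry. Aim for about 5 µg of collagen on each, judged by weight, and use the same preparation for both groups.
2. Revise your animal care plan. Expect infarcts of about double the usual volume, and agree on monitoring, support and humane endpoints with your veterinarian, especially as the mice will be kept overnight.
3. Randomize the animals, dose them before surgery, and keep the surgeon unaware of treatment.
4. Record a steady baseline, insert the filament, and accept the occlusion only if flow falls below 20% of that value.
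5. Remove the filament at 60 minutes, make sure that any temporary common carotid tie is released, and record for a further 60 without disturbing the probe.
6. Express flow as a percentage of each mouse's baseline and compare the groups. Measure infarcts as planned.
7. Set aside brains for direct detection of thrombi, for example by staining for platelets and fibrin.

That last step matters for your interpretation. Clotting that continues after withdrawal is a likely explanation for the poor reflow, but a thickened or roughened tip might restrict flow through injury, inflammation and swelling. Describe a benefit as antithrombotic only if controls have cerebral thrombi and clopidogrel reduces them.

Inhibiting cathepsin G before occlusion improves reflow in this model, so the deficit can respond to a drug. Whether it responds to clopidogrel is what you will find out. Switch to coated filaments and run the comparison.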